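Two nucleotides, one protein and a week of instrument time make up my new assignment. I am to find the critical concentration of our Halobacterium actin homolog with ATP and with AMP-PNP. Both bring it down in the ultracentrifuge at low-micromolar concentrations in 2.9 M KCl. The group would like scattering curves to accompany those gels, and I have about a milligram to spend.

Before committing that milligram, I need to know that there will be something to see. Pellets do not guarantee an optical signal from this sort of actin, and both curves could come out flat in ordinary high-salt buffer.

I will exchange into nucleotide-free buffer and split my most concentrated sample between no PEG and 17.6% PEG 8000, keeping KCl equal. Portions will receive 3 mM ATP, AMP-PNP or ADP, each with magnesium. I want clear signals from the first two, background from ADP, and no crystals. If that happens without PEG, I will skip it. Otherwise I will adjust the percentage, which is only a starting point drawn from one homolog.

Each titration needs several points beneath its own pelleting threshold, which may be lower for AMP-PNP. Tubes get three hours at 37 °C before a right-angle reading at 315 nm, with later spot checks for drift. After subtracting matching protein-free mixtures, I will fit I = b + m·max(0, C − Cc), with C as total protein. Because crowding may alter assembly, each apparent Cc belongs beside its PEG-free sedimentation counterpart.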